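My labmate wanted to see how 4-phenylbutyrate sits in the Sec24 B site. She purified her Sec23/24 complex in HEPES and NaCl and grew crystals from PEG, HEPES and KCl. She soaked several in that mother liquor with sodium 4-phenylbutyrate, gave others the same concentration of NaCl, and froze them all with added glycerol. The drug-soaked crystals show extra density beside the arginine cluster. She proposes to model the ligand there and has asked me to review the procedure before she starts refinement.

Her procedure is sound. Soaks at this site can mislead when the crystals sit in concentrated acetate, because acetate binds the same arginines, may compete with a weak drug and contributes density of its own. The remedy then is to transfer them into a chloride solution. Here, the protein buffer, mother liquor, soak and cryoprotectant never contained acetate, so no transfer is needed. She should build the ligand as planned, refine its occupancy, and make the usual checks with an omit map and the data from her NaCl-soaked crystals.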